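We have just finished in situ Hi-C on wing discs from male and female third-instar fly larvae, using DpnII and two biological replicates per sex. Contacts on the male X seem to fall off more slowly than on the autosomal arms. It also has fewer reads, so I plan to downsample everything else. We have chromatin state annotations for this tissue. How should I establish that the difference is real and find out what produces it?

Downsampling will deal with depth, but your autosomes have paired homologs and the male X does not. Losing that partner is predicted to flatten the curve even if activity stays the same, probably because a solitary fibre is more flexible and reaches distant sites more often. You need a separate control for this.

1. Establish the shift. Equalize raw cis coverage, then balance each chromosome at 25 kb with the first two diagonals masked. Regress log median contact frequency on log separation across the linear range, initially 50–375 kb.
2. Judge it against paired chromatin. The male X should stand apart from both the autosomal spread and the female X, in each replicate and under different normalizations. Expect a slope roughly 0.1 less negative than the autosomes, probably reflecting pairing and activity together.
3. Turn your annotations into a self-avoiding, semiflexible copolymer of 10 kb beads. Set bead size to 105 nm, bending rigidity to 1.5 kT, same-state contact energy to −0.1 kT and density to 0.009 bp/nm³.
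4. Simulate pairing by starting two copies together and linking all active beads, three quarters of Polycomb beads and half of the rest. Substitute wing disc pairing estimates if you have them.
5. Simulate its loss by starting the copies apart with no links and identical states. Run the dynamics again. Merely deleting inter-homolog contacts preserves the paired shape and predicts a steeper decay, which is the opposite direction.
6. Gather a few hundred trajectories per condition, call contacts within 160 nm, and fit them as you did the discs. The slope difference estimates what pairing alone contributes.
7. Refit everything by chromatin state. Active regions decay slowly even with a partner, whereas simulated unpairing affects all states about equally. If inactive parts of the male X also shift, lost pairing is a plausible contributor.

Support for the pairing-only effect comes from just one whole-chromosome model, and flexibility has not been measured directly. See whether your conclusion survives reasonable changes in rigidity and tether fractions before assigning the remainder to activity.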